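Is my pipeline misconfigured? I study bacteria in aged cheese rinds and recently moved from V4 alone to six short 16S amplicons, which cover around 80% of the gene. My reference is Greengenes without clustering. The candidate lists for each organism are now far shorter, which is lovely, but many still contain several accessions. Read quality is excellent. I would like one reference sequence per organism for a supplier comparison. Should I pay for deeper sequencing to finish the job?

What you describe is normal, and more depth will not separate candidates that are identical wherever you sequence. With perfect data, expect a panel like yours to make only about two in five Greengenes entries unique, compared with one in five for V4. The database holds so many near copies that most entries still lack a signature of their own. A list can shrink from hundreds of candidates to a handful without ever reaching one.

Find out what your panel can resolve before spending anything.

1. Reduce the database to distinct sequences. A workable rule is to expand entries with at most three ambiguous bases and drop the rest of the ambiguous entries.
2. Simulate PCR on all of it, permitting about two mismatches in each primer.
3. Cut each product down to what your reads cover, leaving out the primers.
4. Give each entry a signature made of its six trimmed products, writing "no product" where amplification fails, and group identical signatures.
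5. Count the entries that amplify and share their signature with nobody, and divide by the total. Repeat while adding regions one at a time to see what each buys you.

If your leftover candidates fall in the same group, these amplicons cannot tell them apart.

For the rind samples, allocate reads to regions by primer and estimate a single abundance vector across all regions by maximum likelihood. Compare suppliers using the groups. For each organism, also report exp(−Σ q ln q), where q is the set of candidate frequencies scaled to sum to one. This is the effective number of candidates, so four equally weighted accessions give four. Test precision and recall with a mock community.

My percentages rest on one database and one panel, so trust your own count over them. Shorter reads or retained duplicates will lower it. If genus names would answer your supplier question, one region is often enough.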